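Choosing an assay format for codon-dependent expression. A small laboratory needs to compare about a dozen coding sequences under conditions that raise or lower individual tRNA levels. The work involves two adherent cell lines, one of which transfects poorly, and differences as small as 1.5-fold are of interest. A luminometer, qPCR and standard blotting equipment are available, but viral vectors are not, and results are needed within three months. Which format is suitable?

I would use a transient luminescence assay, with each coding sequence carrying a C-terminal HiBiT tag in the same backbone. It is sensitive enough for the poorly transfecting line, reports completed protein and adds only 11 codons. NanoLuc fusions are a good alternative if you already have the vectors, although they add many more codons that could respond to your tRNAs.

Work in white 96-well plates with about 100 ng DNA per well, starting with 10 ng reporter, 10 ng firefly control and 80 ng tRNA plasmid or matched filler. Use a moderate promoter and read at 24 to 48 hours. Four wells per condition on four separate days should generally resolve 1.5-fold if variation between days stays around 15%. Analyze log ratios, treating each day as one replicate.

The main trap is that firefly can also respond to tRNA changes, possibly even if it is codon optimized and nearly lacks the matching codon. Titrate each tRNA against firefly alone in both lines, and divide by it only if it stays flat. Otherwise, normalize to total protein. Inspect both raw signals, compare each construct with its own control condition, and include an unrelated tRNA and a synonymous version lacking the relevant codons. That version may still respond, so compare response sizes. Confirm tRNA overexpression or antisense depletion by northern blot, since modifications bias ordinary qPCR. Bulk measurements will understate the change in the difficult line.

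Allow a month for synthesis and a two-construct pilot, a month for the comparison, and the remainder for checking hits. Use RT-qPCR on DNase-treated RNA to distinguish transcript abundance from translation, and westerns to confirm product size, as they are too imprecise for the main screen.

If the difficult line remains noisy, transfect capped, polyadenylated mRNA, which often works where plasmids do not. Stable lines are better for prolonged tRNA depletion, but within three months I would make pools only for the best two or three constructs.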